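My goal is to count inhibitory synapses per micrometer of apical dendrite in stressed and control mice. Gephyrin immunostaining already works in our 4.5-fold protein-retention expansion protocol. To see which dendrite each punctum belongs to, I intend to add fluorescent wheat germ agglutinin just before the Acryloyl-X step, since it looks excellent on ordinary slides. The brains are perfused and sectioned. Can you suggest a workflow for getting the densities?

Your densities depend on traceable outlines, so change that counterstain first. Acryloyl-X holds antibodies adequately, but this lysine-poor lectin tends to escape the gel, however good the slides look.

Apply the biotinylated lectin, wash, and add acrylamide-modified streptavidin, which will copolymerize and keep the outlines in place. Continue with anchoring, gelation and digestion. Once the protease is rinsed away, stain with a biotin-coupled dye and expand. Success has been uneven across laboratories, so first test spare tissue against direct labeling and a lectin-free control. Then count puncta along major dendrites and divide by expansion-corrected length.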